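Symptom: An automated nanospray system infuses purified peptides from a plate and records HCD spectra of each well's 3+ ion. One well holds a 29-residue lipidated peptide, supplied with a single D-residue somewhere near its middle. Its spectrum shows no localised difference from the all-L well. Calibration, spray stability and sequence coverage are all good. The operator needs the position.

Reacquire both wells using 4+. Despite lower proton mobility and full coverage, 3+ can conceal the site. Verify the switch with a known central epimer, because evidence across peptides and instruments is lacking.

Record twenty spectra each at 20% normalised collision energy. Divide fragment intensities by the matched b and y total, then subtract the all-L values. Find the doubly charged y(n) with the largest gain that passes a t-test. The D-residue probably lies at 29 − n or one earlier; report about three residues. Sites near the termini may remain invisible.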